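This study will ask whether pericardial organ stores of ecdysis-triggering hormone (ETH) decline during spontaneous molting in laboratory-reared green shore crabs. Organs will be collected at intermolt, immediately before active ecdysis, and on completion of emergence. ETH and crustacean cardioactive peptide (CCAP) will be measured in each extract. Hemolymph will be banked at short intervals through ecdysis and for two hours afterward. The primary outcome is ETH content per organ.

Eligibility will be decided before extraction and will depend solely on intact anterior and posterior bars. Exclusions will be reported by stage. These bars carry most ETH and are readily lost from fragile molting organs, so an unscreened comparison could show roughly 95% depletion without any secretion.

CCAP will not serve as evidence of recovery, since its broad distribution makes it insensitive to missing bars. Any recovery marker must share ETH's location in double-immunolabeled whole mounts.

Complete and deliberately trimmed intermolt organs will define the size of the dissection artifact. Depletion, calculated as 1 − (mean after / mean before), will be estimated only from eligible organs bracketing ecdysis. Separate specimens will be stained for retained but emptied terminals.

Release will be assessed in hemolymph after confirming HPLC co-elution with synthetic ETH. Peak concentration in nM times hemolymph volume in ml will give circulating pmol, used only as a plausibility check because clearance is ignored.

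Should completeness prove unverifiable, we will report recovered amounts without percentages and identify stage-dependent tissue loss as a possible cause.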